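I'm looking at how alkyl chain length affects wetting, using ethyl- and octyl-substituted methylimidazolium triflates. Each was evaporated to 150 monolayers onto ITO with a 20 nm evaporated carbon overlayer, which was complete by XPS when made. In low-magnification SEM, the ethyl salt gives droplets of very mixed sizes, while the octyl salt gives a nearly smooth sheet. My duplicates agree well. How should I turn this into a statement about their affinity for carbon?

First find out whether carbon still lies under both liquids. An ionic liquid can dislodge a coating that was complete when made, and with a short-chain triflate you should allow for that by about 100 monolayers. Duplicates would share the problem, so their agreement cannot clear it.

Go up to 20,000–100,000×. On the ethyl sample, see whether the smallest droplets occupy patches with ITO's grain texture, bordered by withdrawn carbon. On the octyl sample, search for pinholes, which can hold nanodroplets on ITO. Check doubtful spots by AFM for steps about as deep as the coating.

Then prepare both liquids at 25, 50, and 100 monolayers, with separate bare ITO controls and undosed references. Inspect these too, because the damage thresholds are only roughly known. Make your comparison at a dose where both coatings remain whole, avoiding their edges.

Even there, droplets need not mean weak affinity. A short-chain liquid can look continuous at low dose and bead up later, possibly on its own wetting layer, so read the whole series together.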